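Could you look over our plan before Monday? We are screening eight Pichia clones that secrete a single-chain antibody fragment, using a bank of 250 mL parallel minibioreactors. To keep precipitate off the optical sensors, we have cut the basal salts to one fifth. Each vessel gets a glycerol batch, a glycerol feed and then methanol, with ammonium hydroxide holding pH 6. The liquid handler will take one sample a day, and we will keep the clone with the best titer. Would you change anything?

Put about 5 g/L ammonium chloride in every vessel before setting the pH and inoculating. Your starting ammonium comes from neutralizing phosphoric acid, so the dilution removes four fifths of it. The controllers respond only to acidity and may not maintain what remains. In this medium, proteolysis can start abruptly and destroy all the fragment between daily samples, making a good clone look like a nonproducer. A later addition cannot restore it. Nitrogen starvation is the suspected but unproven trigger, so follow one vessel every few hours with ammonium assays and reducing gels.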